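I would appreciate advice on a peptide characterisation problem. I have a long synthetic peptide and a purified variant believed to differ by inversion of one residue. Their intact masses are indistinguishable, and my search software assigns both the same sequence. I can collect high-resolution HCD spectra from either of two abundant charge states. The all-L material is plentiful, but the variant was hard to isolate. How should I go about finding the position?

The usual first move is to take the lower charge, hoping that reduced proton mobility will preserve stereochemical differences, and to check that the reference gives a full ladder. That can waste your variant. In a long peptide, 3+ can cover the sequence without revealing a site that 4+ exposes. The reason is unknown, and the reference alone cannot warn you.

1. Settle the charge first. Obtain an epimer with a known central D-residue, take it through the steps below at both charges, and keep whichever locates it. If you cannot, use 4+ for a lipidated peptide of around thirty residues. For anything else, the higher abundant charge is only a guess.

2. Set normalised collision energy to 20%, then tune between 15% and 30% for the clearest difference from the reference. The brightest spectrum may not be the best, and contrast tends to disappear near 40%.

3. Acquire roughly twenty spectra each of variant and reference without changing conditions.

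4. Assign b and y ions within 10 ppm, treating each fragment charge separately. Divide every intensity by its spectrum's summed assigned intensity.

5. For each doubly charged y ion, take the variant mean minus the reference mean, and t-test it using the replicates. Expect little help from b ions or triply charged y ions.

6. Plot these differences by position and pick the largest significant rise. For y(n) in a chain of N residues, suspect residue N − n or the one before, and quote a window of about three.

7. Make sure separate reference runs show essentially no difference, then confirm with a synthetic epimer if possible.

Keep the variant pure, because all-L contamination dilutes the effect. A featureless plot cannot rule out inversion, as only central sites are likely to show. The approach has been established for just one peptide on one instrument, so your known epimer also serves as validation.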